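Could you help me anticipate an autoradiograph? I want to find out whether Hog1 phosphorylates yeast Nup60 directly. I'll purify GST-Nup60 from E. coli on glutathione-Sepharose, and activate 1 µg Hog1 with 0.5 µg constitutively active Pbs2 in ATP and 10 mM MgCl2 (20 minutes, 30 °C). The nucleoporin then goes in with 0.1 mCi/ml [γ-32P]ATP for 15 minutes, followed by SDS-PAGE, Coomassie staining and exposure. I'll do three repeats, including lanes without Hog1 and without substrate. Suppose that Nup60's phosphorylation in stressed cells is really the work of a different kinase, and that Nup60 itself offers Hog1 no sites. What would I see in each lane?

Pbs2 activates Hog1 by phosphorylating its activation loop, and Hog1 then transfers phosphate mainly to accessible serines or threonines followed by proline. The film shows only phosphate added after the radioactive ATP goes in. Nup60 made in E. coli arrives without yeast kinases, so the enzyme that modifies it in stressed cells is absent.

Could a microgram of active Hog1 label the fusion anyway, through its tag? That would require GST to be a reasonable substrate, but it is compactly folded and a very poor one for MAP kinases, which is why it serves routinely as their negative control. Fifteen minutes under these conditions should give at most a trace on a long exposure.

In the complete reaction, expect a clear GST-Nup60 band by Coomassie, at roughly 85 kDa or somewhat above, with no appreciable radioactivity matching it. You will probably see labelled Hog1, from continued Pbs2 action and autophosphorylation, and perhaps labelled Pbs2. These may be modest because the cold preincubation has already filled many sites.

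Without substrate, you should see those same kinase bands, giving essentially the same autoradiograph as the complete reaction. This lane also identifies any tagged kinase that runs near the fusion.

Without Hog1, GST-Nup60 will again be stained but unlabelled, the Hog1 band will disappear, and at most a faint Pbs2 band will remain. All three repeats should show Nup60 present on the gel and silent on the film.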